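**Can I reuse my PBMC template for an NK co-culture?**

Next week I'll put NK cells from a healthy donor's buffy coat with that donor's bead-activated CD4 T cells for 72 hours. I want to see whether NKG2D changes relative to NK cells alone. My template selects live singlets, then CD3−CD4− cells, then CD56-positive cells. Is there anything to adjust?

**Best answer**

Yes, replace the CD3−CD4− step. Your co-culture will leave about 5–40% of NK cells CD3-positive and many CD4-dim, and that template discards them. I can't say whether that shifts NKG2D, but a tracking dye lets you measure the whole population.

Make sure your NK cells are pure, then label them before mixing (5 µM CFSE, 10 minutes, room temperature) and wash. Treat anything as CD4-bright as a T cell as a suspected doublet or contaminant. In all wells, gate on live, CFSE-positive singlets, keeping the CD3-positive and CD4-dim ones.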